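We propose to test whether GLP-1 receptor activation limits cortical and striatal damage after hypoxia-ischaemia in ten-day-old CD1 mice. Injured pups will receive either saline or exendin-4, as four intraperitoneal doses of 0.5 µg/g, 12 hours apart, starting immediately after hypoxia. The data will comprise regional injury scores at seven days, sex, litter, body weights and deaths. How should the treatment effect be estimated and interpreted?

The standard comparison of treated and control pups is appropriate. A dose of 0.5 µg/g gives a misleading verdict in this model when the drug is semaglutide, which causes sustained hypoglycaemia and fails to lower injury scores at that amount. The only drug here is exendin-4, on a schedule that protects and is not known to cause hypoglycaemia. Dosing and monitoring will therefore follow the usual protocol.

1. Before surgery, we will define the primary outcome as the sum of the cortical and striatal scores. Group size will be calculated from the smallest worthwhile difference and the expected spread of scores.

2. Pups will be randomised within each litter, with the sexes balanced as far as possible. Controls will receive matching saline volumes at the same four times.

3. Exclusions, such as failed ligation or death before allocation, will be specified in advance. Every allocated pup will be accounted for.

4. An assessor unaware of treatment will score coded sections taken at fixed anatomical levels.

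5. We will plot individual scores and compare the groups with a rank test stratified by litter, at a two-sided significance level of 0.05. The effect will be reported as a shift in score with its 95% confidence interval.

6. Pups that die after allocation will take the maximum score in the primary analysis. As is routine, we will also present deaths in each group and the comparison among survivors.

7. Separate regional scores will be secondary outcomes, with Holm adjustment for the two tests. Weight gain and results by sex will be summarised descriptively.

8. An interval lying wholly on the side of less injury will be read as protection. One that spans both zero and a worthwhile benefit will be called inconclusive, and one that excludes a worthwhile benefit will be reported as such.

The study will proceed with the four exendin-4 doses as proposed, and the estimate will be taken as the effect of that regimen.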